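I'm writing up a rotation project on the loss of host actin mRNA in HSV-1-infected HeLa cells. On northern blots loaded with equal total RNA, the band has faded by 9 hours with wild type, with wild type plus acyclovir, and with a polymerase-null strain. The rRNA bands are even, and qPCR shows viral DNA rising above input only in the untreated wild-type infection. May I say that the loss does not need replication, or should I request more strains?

You can say it with the strains you have. Extra controls matter when polymerase blocks abolish an effect, because the accompanying fall in viral RNA could be responsible. Then I would ask for a strongly transcribing ICP4 mutant and sequencing with spike-ins. Your actin message still disappears under two verified blocks, so there is no missing effect to explain. Quantify the bands against rRNA, express them relative to mock, and show the genome counts alongside. Write that replication is not required under these conditions, without claiming that it never contributes.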